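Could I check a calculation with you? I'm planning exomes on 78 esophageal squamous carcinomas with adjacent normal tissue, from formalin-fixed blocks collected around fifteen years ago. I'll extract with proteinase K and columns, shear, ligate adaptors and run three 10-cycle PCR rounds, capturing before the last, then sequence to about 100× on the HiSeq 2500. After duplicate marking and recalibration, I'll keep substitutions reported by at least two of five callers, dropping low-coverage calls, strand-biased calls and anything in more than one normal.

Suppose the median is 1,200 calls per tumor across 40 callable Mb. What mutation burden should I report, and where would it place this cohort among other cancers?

The division gives 1,200 over 40, or 30 calls per Mb. But esophageal squamous carcinoma usually has roughly 2 to 6 mutations per Mb, so I'd expect about 80 to 240 in that territory. An occasional mismatch-repair-deficient tumor could reach 30, but a median that high would mean half your cohort was hypermutated.

Could errors supply the extra thousand calls? Random sequencer errors rarely pile up at one site, so I doubt they would. The blocks are another matter. Formalin fixation and fifteen years of storage leave DNA fragmented and cytosines deaminated, and those bases copy as C>T or G>A changes. You have no repair step, and with few usable starting molecules and 30 PCR cycles, a damaged molecule can become a convincing low-frequency variant.

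Would your filters stop that? Not reliably. All five callers see the same altered reads, so they can agree on an artifact. Damage falls at largely different sites in each sample, so the normals won't subtract it. Duplicate marking helps, but leaves the original lesions. An ordinary strand-bias filter also misses many, because they appear in both forward and reverse reads. What reveals them is bias in read-pair orientation.

I'd look for an excess of low-allele-fraction C>T calls, apply an orientation-bias filter, and check unique depth after deduplication. Calling the normals as though they were tumors would help estimate the background. Since you're still planning, add uracil-DNA glycosylase treatment, use molecular barcodes and fewer cycles, and validate a subset with independent libraries or frozen tissue. The enzyme won't remove deaminated methylcytosine at CpG sites, so you'll still need the filtering.

Don't report 30 per Mb as the burden or rank the cohort alongside melanoma. Most of those calls are probably fixation artifacts. The true burden is likely a few per Mb, mid-range among solid cancers, but you can't get it from this count.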